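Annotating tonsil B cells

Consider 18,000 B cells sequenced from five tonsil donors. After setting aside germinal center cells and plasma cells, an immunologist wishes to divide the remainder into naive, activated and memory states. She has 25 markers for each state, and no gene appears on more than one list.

The customary approach is to run `score_genes` and take the maximum, but this can sweep all three states into one label. Its controls are sampled from expression bins, and the uppermost bin is too broad to match abundant markers. Even lists with no overlap therefore carry separate offsets, which can exceed the differences between B cell states.

Use Adjusted Neighborhood Scoring by default. Merge the donors' cells and sort genes by mean log-normalized expression. Omit markers among the 50 most expressed genes. For one signature at a time, take its genes out of the sorted series and compute a rolling average over 100 genes. Pair each marker with the window that best matches its mean. Within each cell, subtract that window's mean expression from the marker's expression, and average these differences over the signature. The highest result determines the label.

Verify that each signature centers near zero over all cells and that none dominates every independently identified group. The scores remain relative to the cells included, so a winning label does not establish that a state exists.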